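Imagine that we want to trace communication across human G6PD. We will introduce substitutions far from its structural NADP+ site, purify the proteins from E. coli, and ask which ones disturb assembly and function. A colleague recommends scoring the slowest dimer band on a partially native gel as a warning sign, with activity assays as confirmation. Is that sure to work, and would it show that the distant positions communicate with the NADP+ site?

Can a distant mutation produce that band? Yes. The pattern occurs with substitutions both at the structural site and far away. Can it mark defective protein? Yes again. Wild type runs at around seventy percent monomer, while some Class I variants shift toward the slowest of three bands near 116 kDa. Those variants lack tetramer on a sizing column and keep at most about a third of normal activity. If you took their heavy dimer band for good assembly, you would have things backward.

Will it work at your bench? That needs testing, because reports from different laboratories are mixed. Begin with wild type and a known Class I variant. Bring each to 850 nM in 50 mM Tris, pH 7.4, and 150 mM NaCl, and wait 30 minutes at 23 °C. Add Laemmli buffer made with neither SDS nor reductant, skip the boiling, and load an SDS gel at once. After Western blotting, quantify the monomer and each of the dimer-region bands. Do this at least three times, and assay those same preparations.

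If the weak enzyme reliably gains slow dimer and loses monomer, you can screen your substitutions against that baseline. If the lanes match, or the order flips, work from activity, thermostability and size exclusion. Assay the ordinary-looking mutants too, because most milder variants resemble wild type on this gel.

Now, does the band demonstrate communication with the NADP+ site? No. Impaired binding there probably distorts the dimer, but a substitution could also damage the fold directly. You would need separate evidence about binding and folding to tell those apart.

So we will run the controls first, measure activity and thermostability for every mutant, and send the confirmed defects on to binding and folding measurements before drawing any allosteric pathway.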